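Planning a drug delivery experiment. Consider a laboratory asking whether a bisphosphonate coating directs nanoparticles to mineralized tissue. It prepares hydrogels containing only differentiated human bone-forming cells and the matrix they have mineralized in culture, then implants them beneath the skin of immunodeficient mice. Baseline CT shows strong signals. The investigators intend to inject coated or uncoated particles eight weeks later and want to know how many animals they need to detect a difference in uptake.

No sample size can compensate for a missing target. Although eight weeks sounds like useful maturation time, mineral in such gels can disappear without an osteoinductive factor. Expect it during the first three weeks, but little after about five, when equal uptake could falsely suggest that the coating fails.

Complete dosing and collection by week 3, or include BMP-2 at implantation to keep the eight-week design. Since this window is only weakly established, check it with weekly pilot CT through week 5. Then estimate uptake variability at the chosen endpoint and calculate group sizes.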